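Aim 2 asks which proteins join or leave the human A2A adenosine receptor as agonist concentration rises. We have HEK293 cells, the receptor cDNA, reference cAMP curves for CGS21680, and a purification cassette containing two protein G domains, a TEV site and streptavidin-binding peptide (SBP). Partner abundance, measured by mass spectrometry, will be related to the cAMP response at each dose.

We will fuse the cassette to the N-terminus, which preserves wild-type signalling despite being short and lacking a signal peptide. On the long cytoplasmic tail, this cassette costs about 20-fold in agonist potency while leaving antagonist affinity normal, so binding cannot qualify a line. About three stable clones will be compared with untagged lines of similar Bmax using full cAMP curves. Lines will enter the partner analysis only if EC50(tagged)/EC50(untagged) is near one, within clonal variation, and their maximum response is comparable.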